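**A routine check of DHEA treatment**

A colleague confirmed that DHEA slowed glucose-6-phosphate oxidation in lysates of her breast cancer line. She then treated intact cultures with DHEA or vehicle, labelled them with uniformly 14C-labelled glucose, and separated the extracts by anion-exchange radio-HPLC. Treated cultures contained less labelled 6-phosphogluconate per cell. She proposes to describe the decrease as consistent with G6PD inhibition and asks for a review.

Her reading is sound. Trouble with this kind of inference arises when inhibition is measured on glucose-6-phosphate and then applied to the fluorinated tracer FDG. DHEA and G6PDi-1 can increase FDG uptake and its oxidised products, although G6PD knockdown reduces those products and hexose-6-phosphate dehydrogenase knockdown does little. Laboratories differ on that pattern, so anyone using FDG should check it with FDG-6-phosphate assays and separate knockdowns.

Here the label is carbon-14 in ordinary glucose. The cells convert it to glucose-6-phosphate, the very substrate she tested in lysates. There is no change of substrate to account for, and she can finish in the usual way.

1. Calculate the lysate rates from the linear part of the absorbance traces at 340 nm, subtracting blanks without substrate. Percentage inhibition is 100 × (1 − treated rate / vehicle rate).
2. Confirm from her records that the cultures shared the same solvent concentration, medium glucose, tracer activity and labelling time, and that viability was comparable.
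3. Identify 6-phosphogluconate against an authentic standard, subtract background, and integrate every trace by the same rule.
4. Divide that peak's area by the summed peak areas. Multiply by the extract's total radioactivity and divide by cell number to estimate labelled product per cell.
5. Express each treated value relative to its matched vehicle control, and show the independent replicates with their spread.
6. Report the cellular decrease beside the lysate inhibition, stating the DHEA concentration and exposure time for each.

She should call the measurement the amount of labelled 6-phosphogluconate, since a metabolite pool at one time point is not itself a flux. Her proposed wording already respects that limit. She needs neither a fluorinated substrate assay nor additional knockdowns to say that the decrease is consistent with G6PD inhibition, and can write it up as planned.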